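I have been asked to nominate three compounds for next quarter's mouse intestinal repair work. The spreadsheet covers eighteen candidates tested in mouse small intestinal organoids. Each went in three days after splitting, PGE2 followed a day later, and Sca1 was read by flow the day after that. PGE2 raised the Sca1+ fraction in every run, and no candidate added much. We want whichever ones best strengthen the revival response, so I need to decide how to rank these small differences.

I should retest with Day 1 dosing before nominating anything. Freshly split organoids activate YAP, the driver of the revival state, for roughly 72 hours. A candidate that only prolongs this activity would have arrived too late, so my best compound could be anywhere in this ranking. The PGE2 column cannot reassure me, because PGE2 also works in older cultures.

I will plate on Day 0, give candidate or vehicle on Day 1, refresh with or without 500 nM PGE2 on Day 2, and measure Sca1 among live cells on Day 3. If PGE2 saturates the response, I will use less. Controls will be the same age, and 500 µM melatonin will check that potentiation is detectable.

My ranking score will be (combination − PGE2 alone) − (candidate alone − vehicle), calculated within each biological replicate. Consistently positive candidates go on to Clu and cell death measurements.

The timing evidence rests on one compound at a high dose, so I will compare early and late addition for the finalists, using equal exposures.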